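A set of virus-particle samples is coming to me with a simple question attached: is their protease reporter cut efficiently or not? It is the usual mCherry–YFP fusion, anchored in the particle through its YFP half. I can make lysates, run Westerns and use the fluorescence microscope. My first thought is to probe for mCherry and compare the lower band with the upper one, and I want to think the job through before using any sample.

Each cut leaves one mCherry fragment and one YFP fragment, but a band appears only after transfer and antibody binding. For this reporter in particle lysates, the two halves end up disagreeing: anti-mCherry indicates several-fold less cleavage than anti-GFP. Imaging release from permeabilized particles bypasses transfer and sides more with anti-GFP.

I'll therefore give a partly cleaved lysate two lanes, one for each antibody, and compare P/(P + U), product over total, on unsaturated images. Then I'll read the anti-GFP value together with mCherry release.

Is that sure to work? I can rely on the paired lanes to expose a large disagreement, and on mCherry ratios for broad trends. Anti-GFP plus release gives a workable estimate, though neither is an absolute standard. Calibrating the mCherry blot is only worth a try, being untested for these reporters. I would blot equimolar fully cut and uncut reporter beside the samples, divide the cut signal by the uncut signal to get k, and use P/(P + kU), provided k stays constant.

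I'll answer "not efficiently" only if the YFP half and the microscope both say so.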